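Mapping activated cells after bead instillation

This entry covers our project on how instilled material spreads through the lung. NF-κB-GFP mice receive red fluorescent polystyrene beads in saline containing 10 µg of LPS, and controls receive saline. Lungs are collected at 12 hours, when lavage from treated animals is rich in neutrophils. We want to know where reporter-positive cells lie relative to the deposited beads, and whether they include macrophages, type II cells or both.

Most people would begin by staining sections for GFP and cell markers, and here that is the right choice. Staining becomes unreliable with mild sterile stimuli, such as endotoxin-free carbon, which can inflame the lung without giving visible GFP. Responders must then be identified by qPCR of purified populations. Our suspension contains 10 µg of LPS, a strong activator that the reporter readily shows, so proceed with imaging.

1. Use at least four mice per group, harvested at the same time. The animal is the replicate, however many fields you photograph.
2. Reserve unlavaged lungs for histology, because washing removes macrophages and moves beads.
3. Inflate with 4% paraformaldehyde, cryoprotect in sucrose and cut frozen sections. The solvents used in paraffin processing can dissolve polystyrene.
4. Block, then stain for GFP together with either CD68 or pro-surfactant protein C, and counterstain nuclei. Shape alone is a poor guide to identity in inflamed alveoli. Choose fluorophores that are well separated from the beads.
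5. Include a section without primary antibody and a treated wild-type lung. These reveal nonspecific binding and macrophage autofluorescence.
6. Image systematically sampled fields with fixed settings, so that bright patches are not favoured. Set the positivity threshold from the negative controls before scoring coded slides.
7. For each cell type, divide the number of GFP-positive cells by the total counted. Do this separately for bead-rich and bead-poor regions, and compare with saline mice to account for baseline reporter activity.

Report an increase over saline as reporter activation in that cell type and region. Attribute it to the whole suspension, since this design does not separate the effect of the beads from that of LPS. Showing which cells start the neutrophil influx would require depletion or a cell-specific knockout.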